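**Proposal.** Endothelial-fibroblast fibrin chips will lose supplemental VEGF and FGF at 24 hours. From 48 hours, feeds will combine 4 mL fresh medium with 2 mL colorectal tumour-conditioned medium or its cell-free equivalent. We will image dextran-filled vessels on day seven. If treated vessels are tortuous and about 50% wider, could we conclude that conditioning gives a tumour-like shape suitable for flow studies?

**Review.** Whenever self-assembly is pushed, I ask whether it is pushed past the useful point. Motor-driven actin, for example, makes fewer rings when overloaded, probably because crowding stabilises straight streams. Here, widening could signal the extreme distortion that makes perfusion unreliable even as tumour markers rise.

That trouble, however, comes with half or more conditioned medium. Your 2 mL in 6 mL is one-third, on the growth-factor schedule where this dose gives tortuous, perfusable networks. The widening you describe is the expected size, and dextran filling would show that those vessels are open. The conclusion would stand, so keep the mixture and proceed as written.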